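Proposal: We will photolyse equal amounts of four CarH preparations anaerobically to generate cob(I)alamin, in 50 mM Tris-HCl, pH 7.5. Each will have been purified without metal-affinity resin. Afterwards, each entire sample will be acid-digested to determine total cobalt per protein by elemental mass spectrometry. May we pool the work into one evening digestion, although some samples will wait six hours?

Review: Cobalt shed by a purification column is the customary concern, but no such resin is used. More interesting is that a fragile state will sit for unequal times in a vast surplus of buffer, where even slight reactivity can tell. CarH-bound Co(I) does become Co(II) faster in Tris than in phosphate, and little or none will survive the longest wait. A lifetime measured here would describe the protein in Tris only.

Your measurement, though, counts cobalt atoms regardless of oxidation state, and digesting the whole sample retains them all. The decay cannot move that total. Stay with Tris, let the samples wait, and digest them in one batch with your ordinary blanks and standards.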